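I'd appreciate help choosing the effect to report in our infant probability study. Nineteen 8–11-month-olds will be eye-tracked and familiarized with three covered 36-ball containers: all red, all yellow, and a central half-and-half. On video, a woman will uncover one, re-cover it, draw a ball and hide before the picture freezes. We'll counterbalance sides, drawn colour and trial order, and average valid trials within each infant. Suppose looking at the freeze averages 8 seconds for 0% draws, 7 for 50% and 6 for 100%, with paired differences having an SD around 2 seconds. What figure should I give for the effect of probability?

Report that infants looked 2 seconds longer after 0% draws than after 100% draws, with a 95% confidence interval of roughly 1 to 3 seconds and a paired effect size (dz) of about 1.0. The interval comes from a standard error of 2/√19, or 0.46 seconds, giving t(18) of about 4.4.

A liking for one container's appearance would not explain this contrast. With drawn colour counterbalanced, the red and yellow containers serve equally in the 0% and 100% conditions. The mixed container is the source only at 50%, which does not enter the comparison. Give all three means alongside it, showing a decline of about 1 second per 50 percentage points.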